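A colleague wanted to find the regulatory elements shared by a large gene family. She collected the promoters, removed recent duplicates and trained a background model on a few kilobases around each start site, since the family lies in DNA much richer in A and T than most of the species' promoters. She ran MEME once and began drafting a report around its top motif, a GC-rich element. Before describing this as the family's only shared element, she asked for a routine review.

The search cannot yet support the word "only". Her background already expects frequent AT-rich words. A real site of that kind, such as a homeodomain site, may be too modestly enriched to stand out among all possible motifs. Masking the top hit is unlikely to fix this alone.

The most useful addition is the same search with a background trained on every promoter in the species. She should keep the candidates from both runs, because a generic background can lose motifs too.

Any new candidate could simply reflect composition, so she should then make three checks, corrected for the number of motifs. Does its count exceed those in 10,000 dinucleotide-preserving shuffles? Are there more sites near the start than in an equal window just upstream, by a one-sided binomial test with probability 0.5? Are its bases more conserved than other promoter bases, by a one-sided rank-sum test?

The report should lead with motifs passing every check. She should also plot the others, since a window comparison can overlook a narrow peak.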